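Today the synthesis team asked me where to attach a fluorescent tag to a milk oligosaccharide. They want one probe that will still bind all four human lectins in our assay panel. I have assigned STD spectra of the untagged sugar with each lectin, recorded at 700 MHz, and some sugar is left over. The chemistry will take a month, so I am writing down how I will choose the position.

The tag belongs on a residue that none of the lectins needs, so everything depends on whether I can trust an absent STD signal. A residue pressed against an aromatic side chain may shift so much on binding that exchange flattens its peaks, even with fifty sugars per protein. Choosing the lowest percentage could send the chemists straight into the binding site.

I will therefore run the leftover sugar at 700 MHz in the same buffer and at the same temperature. Then I will check its peaks one by one against all four off-resonance spectra, without a relaxation filter.

Severe, selective broadening by any lectin takes that residue off my shortlist, as does strong STD. For such a lectin, I will sketch both kinds of evidence together and calculate no percentages. Peaks that are broad in the sugar alone leave their positions unresolved.

I will recommend a residue that stays sharp and shows little or no STD across the whole panel. That cannot guarantee room for a dye, so we must still test the finished probe's binding.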